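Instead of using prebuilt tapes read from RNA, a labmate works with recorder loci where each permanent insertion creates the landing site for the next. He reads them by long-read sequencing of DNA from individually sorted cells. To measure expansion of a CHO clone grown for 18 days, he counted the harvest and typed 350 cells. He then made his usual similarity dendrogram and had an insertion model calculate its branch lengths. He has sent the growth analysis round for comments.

The recorder is different, but its edits are still ordered and irreversible, so the same risk applies. Model-based dating of a locked UPGMA dendrogram can overstate growth by twofold or more. Probably, misgrouped cells leave their supposed ancestors with few insertions, which drags divisions earlier.

He should let branching order and timing vary together, for example in SciPhy, with locus-specific editing rates, unequal insertion probabilities and an 18-day origin. The economical alternative is to scale an order-aware UPGMA tree by 18/root height and fit a birth-death-sampling model with its dates untouched. That leaves out tree uncertainty and may fail if recording slowed or stopped early.

Although sorting tells him exactly how many cells he took, he should estimate the sampling fraction. Pinning it to 350/harvest count can skew the answer and belongs in a comparison run.

The quantity to quote is net growth r, birth minus death, with its interval. These biases are poorly characterized across recorders, so he should confirm that exp(18r) approximates his harvest and that ln(2)/r suits CHO cells.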